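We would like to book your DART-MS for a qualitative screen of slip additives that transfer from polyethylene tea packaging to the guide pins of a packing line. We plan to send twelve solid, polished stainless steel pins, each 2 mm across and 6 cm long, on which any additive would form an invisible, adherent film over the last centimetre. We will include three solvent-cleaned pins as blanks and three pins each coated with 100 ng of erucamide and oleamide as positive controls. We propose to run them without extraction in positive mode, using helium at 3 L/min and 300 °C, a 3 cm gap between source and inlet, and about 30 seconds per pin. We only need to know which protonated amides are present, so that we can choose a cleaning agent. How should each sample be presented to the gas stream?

A thin film on the end of a 2 mm steel pin is close to an ideal DART sample, since it has much the same shape as the glass capillaries normally used for sample introduction. The additive is already on the surface, an adherent film will not blow off as a powder might, and a pin that narrow leaves room for gas to reach the inlet across a 3 cm gap.

My main question is whether both amides would get a fair chance to appear. Steel takes time to warm, and oleamide is more volatile than erucamide, so a quick pass could show the first and miss the second. However, stainless steel conducts heat fairly poorly, and only the tip needs to warm. I expect 30 seconds in helium set to 300 °C to release both, perhaps with erucamide arriving later. Your positive controls carry both compounds on pins, so they test exactly this.

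I also wonder about other material picked up from the line, such as oil or polyethylene wax. Amides take up protons much more readily than hydrocarbons do, so I would expect them to compete well in a film too thin to see. Unequal responses would matter if you wanted proportions, but you only need presence. Background is another possibility, because these same amides come off laboratory plastics, and your three cleaned pins provide the comparison for that. Protonated oleamide and erucamide fall at m/z 282.3 and 338.3, so they will not be confused with each other.

I see no reason to extract the pins or change your settings, and I am fairly confident the screen will work as proposed. Clamp each pin by its uncoated end, perpendicular to the gas stream, with the last centimetre crossing the stream about midway between source and inlet. Move that centimetre slowly through the gas, turning the pin so that all sides are exposed over the 30 seconds, and read the spectrum averaged across the whole exposure. Present the blanks and positive controls in the same way, and go ahead with the booking.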